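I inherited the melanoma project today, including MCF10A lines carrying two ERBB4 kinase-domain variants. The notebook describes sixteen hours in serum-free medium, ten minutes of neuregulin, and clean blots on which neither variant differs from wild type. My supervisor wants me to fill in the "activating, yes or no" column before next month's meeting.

Writing "no" would overreach, since that short protocol can leave real activators looking ordinary. I'll put "undetermined" and blot cells deprived as they would be for a growth test.

I'll seed both variants sparsely beside wild type, vector and the known activator S303F. Next day I'll wash out EGF, leave in 10% serum and the remaining supplements, and maintain each line with and without 50 ng/mL neuregulin-1β. Eight days later I'll compare phospho/total ERBB4 against wild type within each condition. A repeatable increase earns "yes". If S303F doesn't separate, a match tells me nothing.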